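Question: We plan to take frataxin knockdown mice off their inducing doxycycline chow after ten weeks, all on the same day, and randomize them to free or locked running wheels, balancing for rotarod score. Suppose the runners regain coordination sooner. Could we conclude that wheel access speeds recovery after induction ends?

Best answer: You might fear that the runners were fitter to begin with, but balanced randomization covers that. A subtler issue with switching off an inducer is that its side effects leave too, which can inflate the apparent value of the returning gene product. Doxycycline may be especially hard on frataxin-poor mitochondria. Labs disagree about this, so if you ever attribute recovery to frataxin itself, check by restoring it during continued dosing.

To distort your present comparison, though, drug removal would have to differ between the arms, and yours stop together. Both may well feel some relief, but the only assigned difference is the wheel, and your claim doesn't depend on what made them ill. So yes, you could. Run it as described and compare the recovery curves.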